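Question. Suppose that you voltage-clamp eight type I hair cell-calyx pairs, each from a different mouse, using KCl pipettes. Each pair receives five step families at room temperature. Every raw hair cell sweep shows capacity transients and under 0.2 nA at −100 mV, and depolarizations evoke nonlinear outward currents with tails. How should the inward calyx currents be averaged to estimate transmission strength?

Model answer. Pairs from one animal may not be independent, but here each mouse supplies only one.

The stimulating electrode is also a reservoir of ions beside the responding cell. If unsealed, such an electrode can stimulate that cell directly. At this synapse, seal loss yields graded, fast-plus-slow currents resembling transmission, probably through K+ ejection.

That requires an open tip, however, which would pass around 10 nA at −100 mV and show neither membrane capacitance nor gating. These electrodes show both, with resistances above 500 MΩ, in the very sweeps being analysed.

Average as usual, therefore. Combine the five responses at each voltage within each pair, then report the mean and confidence interval across pairs, with n = 8.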